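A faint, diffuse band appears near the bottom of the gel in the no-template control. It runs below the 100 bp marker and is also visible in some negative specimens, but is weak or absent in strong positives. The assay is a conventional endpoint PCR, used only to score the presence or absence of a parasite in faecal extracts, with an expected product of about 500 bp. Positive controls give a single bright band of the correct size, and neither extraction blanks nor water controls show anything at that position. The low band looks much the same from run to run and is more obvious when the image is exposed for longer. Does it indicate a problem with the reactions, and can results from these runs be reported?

This is almost certainly primer dimer, and the results can be reported. Primers extend on one another when there is little target to compete for them, which explains why the band appears in negatives and fades in strong positives. Contamination with target would give a band at about 500 bp, and the blanks are clear there.

Score specimens only on the 500 bp product, using a consistent exposure, and note the low band in the protocol as an expected artefact. As with any faecal PCR, negatives are most secure when an internal control or spiked aliquot has excluded inhibition, and primer dimer does not replace that check.

No change is needed, but if the band strengthens or interferes with reading, try these in order:

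1. Use a hot-start polymerase, or set up on ice and load a preheated block, because dimers often begin forming during setup.
2. Reduce each primer to about 0.2 µM if the current concentration is higher.
3. Run an annealing gradient and choose the highest temperature that still amplifies a weak positive well.

Compare any new conditions with the old ones on a dilution series of positive DNA before adopting them, since a cleaner gel is not worth missing light infections.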